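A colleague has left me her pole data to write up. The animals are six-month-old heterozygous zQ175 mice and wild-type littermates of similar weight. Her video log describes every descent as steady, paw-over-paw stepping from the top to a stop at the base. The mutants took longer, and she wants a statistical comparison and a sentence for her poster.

Could these times mislead me? They can when impaired mice slide or rush, which may explain why BACHD and young N171-82Q mice can finish early despite rotarod deficits. Here, though, every descent was controlled, so the clock measured actual climbing. Slowing also fits this model at this age on the pole. Labs do not all find the same directions, but her log supplies the check on our setup.

I will run the usual two-sided comparison, with one average per mouse. If it supports the difference, I will report slower descent consistent with motor impairment.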